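A physical chemist would naturally attribute swirling to surface tension when acid and base streams switch a surfactant on and off in a dish. Yet the streams stir the liquid even when no surfactant forms, possibly through buoyancy.

Similarly, a gene editor sent to install a stop codon can lower a protein merely by being targeted to its gene, for unknown reasons. An untargeted control misses this and inflates apparent editing. Both readings overlook what delivery does.

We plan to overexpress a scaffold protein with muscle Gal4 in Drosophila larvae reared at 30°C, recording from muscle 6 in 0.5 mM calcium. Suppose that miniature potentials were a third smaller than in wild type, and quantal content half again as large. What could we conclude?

This comparison removes cargo and delivery together, so the cargo inherits credit for both.

| Credited | Also acting |
|---|---|
| Surfactant | Feed streams |
| Edit | Targeted enzyme |
| Scaffold | Gal4 driver |

The scaffold might be doing nothing. At 30°C, a muscle driver alone can lower quantal size by 35–40% and raise quantal content by about 50%, through an unknown mechanism.

Test against heterozygous driver larvae reared alongside. Don't demand a difference from wild type too, since losing compensation can return quantal content to that level. Because heat combined with receptor impairment can defeat compensation, retest release phenotypes at 25°C, confirming expression.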